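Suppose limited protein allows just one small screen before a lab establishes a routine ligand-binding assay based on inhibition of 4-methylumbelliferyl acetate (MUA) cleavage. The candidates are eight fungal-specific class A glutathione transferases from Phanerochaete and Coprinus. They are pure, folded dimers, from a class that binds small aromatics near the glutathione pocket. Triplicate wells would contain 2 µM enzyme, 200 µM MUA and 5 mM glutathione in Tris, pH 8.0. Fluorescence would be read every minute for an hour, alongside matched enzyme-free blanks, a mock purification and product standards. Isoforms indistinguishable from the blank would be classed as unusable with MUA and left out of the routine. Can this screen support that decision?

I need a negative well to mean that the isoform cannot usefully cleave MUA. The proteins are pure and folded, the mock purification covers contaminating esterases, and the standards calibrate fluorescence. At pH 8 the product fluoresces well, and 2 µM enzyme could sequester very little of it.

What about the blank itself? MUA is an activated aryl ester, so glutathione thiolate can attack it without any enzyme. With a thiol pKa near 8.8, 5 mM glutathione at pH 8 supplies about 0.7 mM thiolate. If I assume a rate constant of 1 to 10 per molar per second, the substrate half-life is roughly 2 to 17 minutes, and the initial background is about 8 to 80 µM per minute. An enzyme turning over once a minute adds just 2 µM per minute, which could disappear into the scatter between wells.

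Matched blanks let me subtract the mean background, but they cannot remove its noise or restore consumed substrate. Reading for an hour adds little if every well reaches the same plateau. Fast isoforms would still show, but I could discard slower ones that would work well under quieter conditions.

So far I have only considered what glutathione does in solution. What might it do once bound to the protein? These enzymes hold small aromatics near the glutathione pocket, and MUA is a small aromatic. With 5 mM glutathione against 200 µM substrate, the supposed cosubstrate could be an obstacle. If an isoform can hydrolyse the ester unaided, I might be switching off the very activity I want, and every enzyme well in my design would share that fault.

I can't predict from this which isoforms would be helped or hindered. It took experiments, so far limited in scope, to find that slow cleavage without glutathione is usual, and that adding it accelerates some members but leaves others with no measurable activity. Competition for the site may be the reason. Comparing each enzyme with and without glutathione will show which kind I have.

So I would not exclude anything on the screen as written. I'll run every isoform at zero and at 5 mM glutathione, with a separate enzyme-free blank for each, using smaller wells if protein is short. I'll keep the enzyme at 2 µM, since unaided turnover may take several minutes or more per molecule. Only isoforms that match their blanks in both conditions will be left out.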